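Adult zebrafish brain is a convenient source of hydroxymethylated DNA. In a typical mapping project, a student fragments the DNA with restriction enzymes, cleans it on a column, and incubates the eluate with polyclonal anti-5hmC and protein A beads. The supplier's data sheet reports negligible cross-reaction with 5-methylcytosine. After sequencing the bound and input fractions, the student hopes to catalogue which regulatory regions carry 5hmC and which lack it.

A CpG in duplex DNA contains two cytosines, and an antibody directed at one may be influenced by the other. Thus hmC paired with mC or hmC can be bound efficiently while hmC paired with C goes almost unnoticed, even at high antibody levels. The data sheet cannot reveal this, since methylation may aid recognition of hmC without attracting the antibody on its own. A region rich in hmC/C could therefore be wrongly catalogued as empty.

For an inventory of all hmC, remove the partner strand's influence. Heat the fragments to 95°C for ten minutes, cool them rapidly on ice, and immunoprecipitate promptly, with an IgG control in parallel. The cost is that the map cannot say how each hmC was paired.

If the DNA must remain duplex, characterize the reagent first, as the preference has been shown only for one polyclonal with short synthetic DNA. Run gel-shift titrations on probes differing solely in their CpG: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Divide shifted signal by shifted plus free signal. If hmC/C binds much less than hmC/mC, a missing peak does not establish missing hmC.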